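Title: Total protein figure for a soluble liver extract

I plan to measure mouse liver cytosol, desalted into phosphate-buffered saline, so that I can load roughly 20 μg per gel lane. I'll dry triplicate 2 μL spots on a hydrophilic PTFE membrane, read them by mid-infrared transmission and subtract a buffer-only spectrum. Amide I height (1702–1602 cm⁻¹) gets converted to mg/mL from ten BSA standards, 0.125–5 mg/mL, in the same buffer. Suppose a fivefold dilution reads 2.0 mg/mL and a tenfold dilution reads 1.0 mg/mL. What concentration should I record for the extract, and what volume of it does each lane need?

Start by correcting each reading for its dilution. The fivefold dilution gives 2.0 × 5 = 10 mg/mL, and the tenfold dilution gives 1.0 × 10 = 10 mg/mL. Both readings sit well inside your standard range, and their agreement indicates that the response is proportional, with no appreciable blank offset.

That agreement would not reveal a difference in response between BSA and liver proteins, so consider how large one could be. Amide I arises mainly from the peptide backbone, and the number of peptide bonds per milligram is similar for most proteins, whatever their size, because average residue mass stays near 110 Da. Secondary structure does alter the band's shape and height somewhat, and BSA is quite helical, but cytosol contains thousands of proteins whose individual differences largely average out. The remaining bias is plausibly of the order of 10%, as a rough estimate. Loading 18 or 22 μg would make no practical difference to your gel, and every lane of this extract would share the same bias. Desalting has also removed small metabolites that might absorb in this region, and your standards and blank match the sample buffer.

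Record the extract as 10 mg/mL, which is 10 μg/μL, and load 2 μL of undiluted extract per lane for 20 μg. If a larger volume is easier to pipette, use 10 μL of the fivefold dilution, plus sample buffer.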